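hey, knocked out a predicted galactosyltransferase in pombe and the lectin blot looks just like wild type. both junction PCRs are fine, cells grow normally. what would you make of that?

My bet is redundancy. Pombe has around ten known or predicted galactosyltransferases, so losing one often leaves plenty of galactose for a lectin to bind, and normal growth is no surprise. The blot could also be missing a change in one linkage or a few proteins. Less likely, an intact copy survives, or the gene is barely expressed in your conditions.

I'd go in this order:

1. Run a PCR inside the ORF, with wild type as the positive control. Good junctions don't exclude a second copy.
2. Check PomBase for paralogues and expression. If it's mainly meiotic, you'll need sporulating cells. If expression varies with nutrients, compare the strains in both YES and EMM, since a deletion only shows where wild type makes the product.
3. Repeat the blot with twofold dilutions, since saturation hides partial losses. Include gms1Δ, which lacks Golgi UDP-galactose transport, and a duplicate with 0.2 M galactose competing. Both should lose most of the signal if your lectin is reporting galactose.
4. Cross your deletion into gma12Δ or a mutant of its closest paralogue, and compare the double with both singles.

If that's still blank, profile released N- and O-glycans separately by HPLC or MALDI, with and without α-galactosidase, because galactose and mannose have the same mass. Overexpressing your gene in a strain lacking several galactosyltransferases is another good test, as gaining signal is easier to see than losing a little. Just don't use gms1Δ for that, since the enzyme would have no donor.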